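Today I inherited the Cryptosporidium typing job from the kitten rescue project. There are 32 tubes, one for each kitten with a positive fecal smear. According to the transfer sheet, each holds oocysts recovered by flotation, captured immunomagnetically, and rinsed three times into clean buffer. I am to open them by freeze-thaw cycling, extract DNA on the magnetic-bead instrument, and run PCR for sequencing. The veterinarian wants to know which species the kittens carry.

A hasty plan would get the starting material wrong, treating these tubes as cat stool and spending scarce oocysts on needless cleanup. I do worry about inhibition when whole feces go onto the instrument, because fecal compounds can reach the eluate and hold back PCR by several cycles. For that material, I would consider rinsing the solids in chloroform:methanol before lysis.

Here, though, flotation, immunocapture and three rinses have already separated the parasites from the fecal matter. There is no fatty bulk left to dissolve, and decanting solvent from an almost invisible pellet would risk losing it.

I'll therefore go ahead as requested. I'll do the freeze-thaw cycles to break the oocyst walls, run the normal extraction with a blank, and amplify with our usual positive and no-template controls. Clean products will be sequenced in both directions and compared with reference sequences. If a tube fails, I'll look first at its oocyst count and the lysis step, and record it as untyped if a repeat also fails.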